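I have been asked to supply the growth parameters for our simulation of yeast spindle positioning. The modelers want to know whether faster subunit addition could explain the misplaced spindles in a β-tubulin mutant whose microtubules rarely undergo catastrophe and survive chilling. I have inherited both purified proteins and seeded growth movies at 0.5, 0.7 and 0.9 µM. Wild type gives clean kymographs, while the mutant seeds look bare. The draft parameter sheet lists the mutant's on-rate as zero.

I cannot pass that zero along, since every simulated spindle would depend on it. The cells suggest that this tubulin favors assembly. It could be assembling in solution at these concentrations and give measurable growth only where wild type is too dilute to grow. Bare seeds cannot distinguish that from inactivity, although pelleting a warmed reaction could reveal polymer or aggregates.

I will confirm the wild-type window in my buffer, then do the experiment that matters most, a pure-mutant dilution series from 0.9 µM down to about 0.05 µM. If a range works, I will collect rates at several concentrations within it.

For each series, I will fit growth rate against total concentration as v = kC − b. The slope k reflects the apparent on-rate the modelers need, and I can compare slopes even if the windows never overlap. The apparent critical concentration, b/k, is a long extrapolation, so I will flag it as uncertain and never use it to choose loadings.

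Only if no concentration works will I blend mutant and wild type 1:1, using 0.25, 0.35 and 0.45 µM of each, beside pure wild type at 0.5, 0.7 and 0.9 µM. I also need wild type alone at 0.45 µM. If that fails to grow while the blends grow, the mutant is contributing, because an inert mutant would leave each blend behaving like its wild-type half. I can then compare slopes and rates at matched totals.

Spare chambers will go to independent repeats, especially as the evidence for blending is thin. If the blend also fails, a smaller mutant fraction is reasonable but untested.

What I hand over depends on which route works. A pure-mutant slope can enter the model with its measured range attached. A blend slope describes only that blend, and I cannot calculate the pure value from it because the effect need not scale linearly.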